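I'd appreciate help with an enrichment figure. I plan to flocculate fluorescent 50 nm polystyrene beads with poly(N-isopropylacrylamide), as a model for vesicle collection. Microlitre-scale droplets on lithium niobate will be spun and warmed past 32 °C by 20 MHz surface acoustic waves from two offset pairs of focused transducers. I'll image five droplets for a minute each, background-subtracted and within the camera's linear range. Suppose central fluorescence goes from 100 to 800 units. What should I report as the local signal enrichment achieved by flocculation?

Let's start with the ratio. We have 800 over 100, background-subtracted and within the linear range, so the centre is eight times brighter. Before crediting flocculation, we should ask whether the sound and swirl could gather bare beads just as well.

At 20 MHz, the wavelength in water is about 75 µm, some 1,500 times the bead diameter. Radiation force scales with particle volume, so the resulting drift scales with radius squared. For 50 nm polystyrene at ordinary drive levels, we get very roughly a micrometre per second or less. That means tens of micrometres at most in a minute, comparable to diffusion, in a droplet a millimetre or more across. Streaming is much faster, but beads this small mostly follow the liquid around, which mixes them. Specially tuned spinning droplets can concentrate nanoparticles, so we can't call it impossible, but bare beads would need sustained movement across streamlines to supply much of an eightfold rise.

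Now let's warm past 32 °C. The polymer collapses and catches beads in flocs micrometres across. A 5 µm floc has ten thousand times the squared radius of a bead, so even with weaker acoustic contrast it is far easier to collect. The acoustics does the gathering, and flocculation makes that gathering effective. A polymer-free droplet at the same drive and temperature would document this, and we'd expect little central brightening.

We might also wonder about evaporation, but shrinkage over one minute should be modest and could not approach an eightfold effect. Scattering by the flocs can alter brightness per bead, which is a reason to keep the word "signal".

We should report an eightfold local fluorescence enrichment from acoustically driven flocculation, equivalent to a 700% increase. We'd give the mean and spread of the five droplets' ratios, with the central region and time point defined, without presenting it as a recovery yield.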